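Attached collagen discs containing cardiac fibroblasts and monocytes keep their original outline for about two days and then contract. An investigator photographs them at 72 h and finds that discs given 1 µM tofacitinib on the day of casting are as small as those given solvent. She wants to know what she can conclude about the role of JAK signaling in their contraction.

Begin with how the final area arises. The cells exchange signals throughout the lag, and the photograph records only the net outcome. One pathway may start the exchange while another matters later.

Write the effect of adding drug at time t as E(t) = vehicle contraction − treated contraction, where contraction is 100 × (uncontracted area − final area) / uncontracted area. She has measured E(0). This stands in for later inhibition only if the drug stays effective and early exposure causes no offsetting change. Neither condition is assured. For tofacitinib, E(0) can be near zero while E(24) approaches a full block. For TGF-β receptor inhibition, the order reverses.

It follows that t must be varied. Prepare donor-matched triplicates for vehicle, addition at 0 h and first addition at 24 h. Dose into the existing medium before contraction begins, and make E(24) the main estimate. Dosing twice retains the early exposure, so it cannot be assumed equivalent.

Since few timings have been examined, try others within the lag, and verify phospho-STAT3 suppression in parallel discs before accepting no effect.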